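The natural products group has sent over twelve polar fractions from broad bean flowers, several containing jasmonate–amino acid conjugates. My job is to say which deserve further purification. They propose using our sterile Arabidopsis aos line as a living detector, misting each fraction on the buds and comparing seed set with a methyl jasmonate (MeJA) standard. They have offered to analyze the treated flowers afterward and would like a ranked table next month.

A quick table could tell them to discard their best fraction. Even pure JA-Ile, the active hormone, would probably score as a blank, since spraying it barely restores any seed. Free jasmonic acid would look weak, while MeJA would perform well and falsely reassure us. I might simply be ranking access to the anthers. Their flower analysis would not expose this, because bulk tissue can contain conjugates and metabolites that never act on stamens.

I need to qualify the detector first. I'll treat at least six plants apiece with 500 µM JA-Ile, 440 µM MeJA or 0.1% Tween-20 vehicle each day for two weeks, isolating the MeJA pots. Formulations have been little explored, so ours deserves that check.

If JA-Ile fails, I'll explore dosing inside buds or propose COI1 binding with a panel of JAZ proteins. Fractions go onto plants only by a route that repeatedly works for JA-Ile. Even then, I'll label negatives "less active or less well delivered," and retest positives in aos gh3.10 jar1 to check for conversion to JA-Ile.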